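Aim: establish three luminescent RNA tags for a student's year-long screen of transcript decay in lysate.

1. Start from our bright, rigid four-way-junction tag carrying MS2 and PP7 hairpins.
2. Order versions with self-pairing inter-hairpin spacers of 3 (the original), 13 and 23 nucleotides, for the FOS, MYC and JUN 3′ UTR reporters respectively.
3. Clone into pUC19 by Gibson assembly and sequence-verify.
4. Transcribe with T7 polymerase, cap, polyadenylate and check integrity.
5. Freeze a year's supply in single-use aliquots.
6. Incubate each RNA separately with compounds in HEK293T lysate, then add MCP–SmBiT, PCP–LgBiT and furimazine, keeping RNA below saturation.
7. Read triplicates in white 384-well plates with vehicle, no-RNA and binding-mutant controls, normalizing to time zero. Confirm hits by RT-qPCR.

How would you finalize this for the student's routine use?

Light appears here only when MCP and PCP bind the same RNA and hold SmBiT and LgBiT where they can join. We are therefore measuring the geometry of the tag as well as its abundance, and a perfectly intact transcript can be dark if its hairpins point the wrong way.

That makes the spacers worth a closer look. In a rigid junction, added paired sequence both moves and rotates a hairpin, by roughly 0.28 nanometres and 33 degrees per base pair. Steps of ten might seem to preserve orientation, but ten nucleotides pairing among themselves make at most five base pairs, or about half a turn. Even if each step added a full turn, it would also add roughly three nanometres. Flexible protein linkers might accommodate that, but we only know that the original is bright.

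Would the workflow catch a dim tag? Sequencing and integrity checks would both pass, and we would freeze a year's supply before seeing any luminescence. Normalizing to time zero corrects a moderate brightness difference, but cannot rescue a signal near background. The MYC and JUN reporters could then give flat, noisy curves resembling stable RNA. The binding-mutant controls would expose this only after production, and RT-qPCR on hits would not recover missed compounds. Meanwhile, different spacers buy us nothing, because each RNA is read separately and all emit the same colour.

Other concerns are better covered. Excess RNA could separate the two proteins onto different molecules, but we are staying below saturation. Spontaneous complementation appears in the no-RNA wells. Compounds that inhibit luciferase or block hairpin binding could mimic decay, but would fail RT-qPCR confirmation. Adding the proteins after incubation also keeps them from shielding the RNA while it decays.

I would make one change before ordering, which is to use the original three-nucleotide spacer for all three reporters. I cannot be sure the longer versions would be dim, but I am confident that the risk is unnecessary.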